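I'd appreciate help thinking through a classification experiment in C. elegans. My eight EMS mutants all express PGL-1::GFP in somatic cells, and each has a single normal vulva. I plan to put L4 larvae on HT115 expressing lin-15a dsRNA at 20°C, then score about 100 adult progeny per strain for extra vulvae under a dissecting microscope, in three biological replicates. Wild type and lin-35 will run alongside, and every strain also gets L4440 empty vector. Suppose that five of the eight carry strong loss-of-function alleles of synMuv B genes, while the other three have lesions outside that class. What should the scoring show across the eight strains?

I start from the redundancy: class A and class B synMuv genes each suffice to restrain vulval induction, so losing one class leaves a normal vulva, while losing both gives extra ones. Knocking down lin-15a supplies the class A defect, so the single vulvae in the untreated mutants are just what I would expect.

My main question is whether the mutants get the same knockdown as the controls. The lin-35 strain is hypersensitive to RNAi, so its response proves that the bacteria work without proving that every strain responds equally. Could a true class B mutant be missed? It would need to be resistant enough to keep lin-15a functional in nearly all of about 300 progeny. Class B mutants with somatic germline gene expression tend to have enhanced RNAi, and an incidental EMS hit disabling RNAi is unlikely. I expect this difference to affect penetrance more than classification.

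I also wonder about the reverse error, because lin-15a shares an operon with the class B gene lin-15b. Silencing both could produce extra vulvae in any background, and wild type might underestimate that effect in a hypersensitive mutant. However, feeding RNAi acts mainly on mature messages, and these two are separated during processing, so substantial joint silencing is unlikely.

I expect the five strong synMuv B mutants to give clearly multivulva progeny on lin-15a RNAi, as lin-35 does, often at high but not necessarily equal penetrance. The other three and wild type should stay at or near zero, as should all strains on L4440. Feeding from L4 and scoring the progeny covers the period of vulval specification, so the plan should give the five-to-three split as it stands.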